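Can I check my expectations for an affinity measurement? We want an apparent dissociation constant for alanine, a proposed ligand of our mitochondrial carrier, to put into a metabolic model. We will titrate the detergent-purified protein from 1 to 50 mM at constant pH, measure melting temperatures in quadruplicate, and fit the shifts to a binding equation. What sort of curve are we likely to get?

Your fit will attribute every concentration-dependent change to occupation of a site. Yet stabilization that has nothing to do with a protein's specificity can also grow with dose, and the equation cannot tell where a rise came from. You may well get a smooth upward curve whether or not this carrier recognizes alanine, and your model could inherit an affinity for an interaction that isn't specific at all.

Alanine and glycine can nonspecifically lift these carriers' melting temperatures by about 0.5–1°C at 10 mM, well inside your range. As the mechanism is unknown, I can't predict the curve's shape. Small error bars, a similar curve for glycine and flat curves for other metabolites would all leave recognition unproven.

Before fitting, run alanine at 10 and 50 mM on several carriers with unrelated substrates, such as the dicarboxylate, phosphate and ADP/ATP carriers, under matching conditions. Compare baseline-subtracted shifts at each concentration. If yours is similar to theirs, report no constant. If it is well above them, follow up with transport kinetics in liposomes for your model.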